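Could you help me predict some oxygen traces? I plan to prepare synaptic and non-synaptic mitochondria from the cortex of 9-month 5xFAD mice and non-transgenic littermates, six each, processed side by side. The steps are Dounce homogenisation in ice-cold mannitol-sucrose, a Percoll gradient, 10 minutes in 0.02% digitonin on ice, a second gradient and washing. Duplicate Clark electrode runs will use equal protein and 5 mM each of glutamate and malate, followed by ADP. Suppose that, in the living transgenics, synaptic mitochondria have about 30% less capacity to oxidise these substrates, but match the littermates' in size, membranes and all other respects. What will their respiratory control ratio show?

The respiratory control ratio divides ADP-stimulated oxygen consumption (state 3) by the resting rate (state 4). With glutamate and malate, state 3 depends substantially on substrate transport, the dehydrogenases and the respiratory chain. State 4 is set mainly by proton leak and uses only a small part of that capacity. A 30% loss of capacity should therefore lower the numerator much more than the denominator, so the defect will not cancel in the ratio.

One concern is that isolation, particularly the digitonin step, could damage transgenic mitochondria more and lower their ratio through leak. To imitate a 30% fall, it would have to raise their state 4 rate by roughly 40% relative to the littermates'. Here the membranes and sizes match, and the samples receive the same brief, cold treatment side by side, so there is little basis for such selective damage. Shared damage could lower both ratios, but should preserve their order in reasonably coupled preparations.

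Another concern is that the gradients could discard the impaired mitochondria and hide the defect. That would require them to differ in density, size or fragility, which the supposition excludes. Carried-over plaque protein could slightly dilute the rates per milligram, but it would affect both states equally and cancel in the ratio.

The transgenic synaptic mitochondria should therefore show a shallower oxygen slope after ADP, take longer to use it up, and have a nearly unchanged resting slope. Their respiratory control ratio should be lower by roughly 30%, or somewhat less if ATP synthesis and export partly limit state 3 or state 4 dips slightly. For illustration, a littermate ratio of 5 would become roughly 3.5 to 4. The non-synaptic ratios should match between genotypes, provided that those mitochondria are unaffected in life.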